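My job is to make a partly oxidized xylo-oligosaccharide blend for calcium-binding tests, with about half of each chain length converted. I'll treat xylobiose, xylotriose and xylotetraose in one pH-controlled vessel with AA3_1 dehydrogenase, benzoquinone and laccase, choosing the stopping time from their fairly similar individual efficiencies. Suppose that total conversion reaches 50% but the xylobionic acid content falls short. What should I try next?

Acidification would be the obvious suspect, but the vessel holds its pH. What I haven't justified is treating solo performance as a forecast for a shared reaction. When substrates compete, the average can land on target while one races ahead and another lags, and separate assays need not warn of it.

My laggard would be xylobiose. At least one AA3_1 enzyme takes the longer xylo-oligosaccharides several times faster in mixtures, although its constants suggest under twofold. The reason is unknown and I can't assume that size for mine. Still, simply running longer could fix xylobiose while overshooting both the others.

Since similar constants don't promise even conversion, my next experiment is to measure the preference in the blend itself. I'll use 5 mM of each sugar with the production acceptor system, in triplicate, starting near 1 mU of dehydrogenase per micromole. At 1, 3, 7 and 24 hours I'll quantify all six compounds by chromatography, checking that sugar plus acid is conserved for each length. If no sampling window puts all three near half conversion, I'll oxidize them separately to 50% and combine them afterwards.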